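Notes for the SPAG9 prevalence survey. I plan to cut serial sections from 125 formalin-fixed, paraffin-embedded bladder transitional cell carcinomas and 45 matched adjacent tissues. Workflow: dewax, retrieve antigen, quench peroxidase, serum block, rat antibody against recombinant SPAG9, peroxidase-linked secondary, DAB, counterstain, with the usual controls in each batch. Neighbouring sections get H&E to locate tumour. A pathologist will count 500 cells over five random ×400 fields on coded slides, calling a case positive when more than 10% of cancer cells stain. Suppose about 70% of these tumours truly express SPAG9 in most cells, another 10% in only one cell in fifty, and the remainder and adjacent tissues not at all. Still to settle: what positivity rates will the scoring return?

The result depends on where each group sits relative to the cutoff, which is more than 50 stained cells out of 500. Tumours expressing SPAG9 in most cells should give over 250 and pass easily. Those expressing it in one cell in fifty should give about 10, with a sampling standard deviation of roughly 3. Clustering would widen that spread, but five random fields would need a fivefold enrichment overall to cross the threshold, which should be rare.

Nonspecific binding of the rat antibody or secondary could add false positives. To change a call, however, it would have to produce convincing staining in roughly 40 to 50 additional cancer cells. The serum block and peroxidase quench address the main sources, a directly peroxidase-linked secondary avoids endogenous biotin, and a pathologist can exclude stroma, leukocytes and necrosis. Background of that strength should also show in the negative controls or adjacent tissues. Nothing here suggests that it will occur.

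Epitope masking by fixation could work in the opposite direction, but it would have to hide over four-fifths of the expressing cells to turn a positive case negative. With retrieval and working positive controls, that should affect an occasional poor block at most.

The scoring should therefore return about 70% positivity in tumours, or 87 to 88 of 125, and essentially 0 of 45 in adjacent tissues. The 10% with rare expressing cells will be scored negative, so the figure describes expression above the cutoff, although 80% express some SPAG9.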